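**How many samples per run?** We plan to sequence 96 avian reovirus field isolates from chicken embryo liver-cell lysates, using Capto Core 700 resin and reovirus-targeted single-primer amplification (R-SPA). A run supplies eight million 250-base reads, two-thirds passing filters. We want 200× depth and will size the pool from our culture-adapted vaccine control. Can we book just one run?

**Best answer:** Look at whose yield goes into your arithmetic. A baseline borrowed from another population makes yours appear to share its rates. Behavioural researchers meet this when they expect nursing mice to bury marbles as other mice do: with pups present they bury almost none, and the planned drug test has no signal.

Your control is the generous baseline. At around half viral, it suggests 56,000 reads per sample and an easy fit, so you would overfill the run and get incomplete genomes.

Resin plus R-SPA typically leaves field isolates at 1–5% viral. At 2%, each needs 1.4 million reads, or about five per run. Make host rRNA depletion standard, since it usually raises the share beyond 50%. Before reverse transcription, use probes against chicken 18S, 28S and mitochondrial RNAs with RNase H, then DNase I and beads. For uncharacterized isolates, assume 10%, or 280,000 reads each. Schedule four runs of 24, and consolidate if the first supports it.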